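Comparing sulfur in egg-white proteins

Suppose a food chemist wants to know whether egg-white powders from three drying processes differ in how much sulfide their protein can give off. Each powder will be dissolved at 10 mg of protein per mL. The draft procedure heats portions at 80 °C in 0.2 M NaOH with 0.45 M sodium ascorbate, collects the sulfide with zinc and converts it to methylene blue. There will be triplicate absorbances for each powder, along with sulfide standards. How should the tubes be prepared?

Prepare them without ascorbate. A reductant looks helpful, but proteins that contain cysteine give up sulfide in hot alkali unaided. With bovine serum albumin under the drafted conditions, ascorbate removes much of the signal, so the same loss is a risk with egg white. It may lower the pH and slow release, or it may interfere with recovery. The cause is unsettled, and omission deals with either.

1. Place 50 µL of sample, about 0.5 mg of protein, in each tube. Prepare protein-free blanks alongside.
2. Add 100 µL of 0.4 M trisodium phosphate, giving about 0.2 M in the final mixture. With albumin, this yields about as much as NaOH and scatters less.
3. Add 50 µL of 0.5 M SDS. This is a precaution against protein precipitation, with no demonstrated gain in the result.
4. Add 15 µL of 10% zinc acetate now. Delaying it until after heating sacrifices roughly four-fifths of the signal.
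5. Cap the tubes and heat at 95 °C for 45 minutes.
6. Collect and wash the precipitates, develop methylene blue, subtract the blanks and read against the standards.
7. Report alkali-labile sulfur per milligram of protein. Ordinary disulfides may contribute, so the value should not be called polysulfide.

Is this sure to improve the egg-white measurement? No. Release without a reductant works across purified proteins, cells and tissues, but suppression by ascorbate is not established for other proteins, lower doses or hot phosphate. Anyone wishing to retain it should run sample and blanks in triplicate, with and without it, at the intended alkali, temperature and time. Add zinc first and wash well, as residual ascorbate could weaken the colour. A corrected signal that drops beyond replicate scatter rules ascorbate out without revealing why, while matching signals well above the blanks allow it under those conditions.

For this new comparison, use phosphate, add zinc before heating and leave ascorbate out.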